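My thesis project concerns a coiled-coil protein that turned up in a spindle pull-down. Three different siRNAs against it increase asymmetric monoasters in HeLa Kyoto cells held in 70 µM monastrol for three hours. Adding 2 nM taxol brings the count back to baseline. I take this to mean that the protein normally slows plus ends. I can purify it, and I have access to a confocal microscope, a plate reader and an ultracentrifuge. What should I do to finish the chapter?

Measure whether the protein promotes or inhibits assembly, both in cells and in vitro, before giving it a role. Depleting an assembly promoter can produce your phenotype too, including the rescue. Your three siRNAs support specificity but cannot settle direction.

1. Write up the monoasters as evidence that the protein participates in spindle microtubule dynamics, leaving the direction open.

2. Chill control and depleted cells on ice for an hour, add warm medium, and fix at successive times. Measure prometaphase spindle volume in confocal stacks. Delayed recovery suggests that the protein aids assembly. Fix a sample before warming, because cold-resistant remnants can hasten recovery without faster polymerisation.

3. Combine 1 µM purified protein, 1 mM GTP and 2.5–5 µM tubulin at 37 °C. Pick a tubulin level at which neither buffer nor BSA controls assemble, and record absorbance at 340 nm. Verify any rise under the microscope, as aggregates and bundles also scatter light. Test for inhibition separately, with enough tubulin for the controls to polymerise.

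4. Assemble 12 µM tubulin for an hour without taxol, with the protein titrated up to about 5 µM. Chill for 30 minutes and spin cold. Calculate pellet/(pellet + supernatant). A larger surviving fraction than with buffer indicates stabilisation.

5. Decide once the cellular and biochemical results agree. If depletion delays regrowth and the protein builds and protects microtubules, call it an assembly promoter despite your first reading of the asters. If they conflict, leave the role unresolved.

6. Track EB3 comets in mitotic cells if you want to discuss plus-end speed. Bulk assays blend nucleation, elongation and stability, and even losing a promoter might accelerate individual ends indirectly.

The precedent for this caution is a single protein in HeLa cells, without direct speed measurements, and experience elsewhere is mixed. Your original idea may prove right, and these experiments will let you check.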